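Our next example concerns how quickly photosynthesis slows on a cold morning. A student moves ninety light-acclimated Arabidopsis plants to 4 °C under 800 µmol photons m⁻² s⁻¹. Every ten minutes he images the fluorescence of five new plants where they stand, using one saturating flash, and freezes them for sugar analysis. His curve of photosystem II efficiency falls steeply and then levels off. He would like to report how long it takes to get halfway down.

Should ten-minute sampling worry us? It would if the same plants were flashed at that rate through days of cold and bright light. There is limited evidence that measuring more than once an hour inhibits such plants, despite the tiny amount of added light, and the result can pass for cold injury.

But count the flashes that each of his plants receives. It gets one, and then it goes into the freezer. No point on the curve comes from a plant that was flashed earlier, so no harm from repeated measurement can have built up. He can keep his schedule and take the curve at face value.

For each plant, he calculates ΦPSII = (Fm′ − F′)/Fm′, where F′ is the fluorescence just before the flash and Fm′ is the peak during it. He plots the mean and standard error of each group against time, fits a declining curve, and reads off when it passes midway between its starting value and its plateau. That is his half-time, which includes the time the leaves take to cool.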